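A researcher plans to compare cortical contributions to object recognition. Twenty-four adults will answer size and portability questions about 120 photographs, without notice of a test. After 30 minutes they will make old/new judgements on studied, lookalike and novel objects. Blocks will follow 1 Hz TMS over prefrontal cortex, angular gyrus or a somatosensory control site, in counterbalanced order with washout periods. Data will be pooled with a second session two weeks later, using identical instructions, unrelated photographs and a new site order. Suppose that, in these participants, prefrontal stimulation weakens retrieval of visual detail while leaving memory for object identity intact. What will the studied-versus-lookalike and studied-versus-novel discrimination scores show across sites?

Imagining myself as a participant, I first judge size and portability without expecting a test. Two weeks later I know better and may inspect the pictures more closely. That could improve my memory, but I encode everything before stimulation, without knowing which pictures will be tested after which site, so the benefit spreads across all three. To erase the effect, it would have to bring me near ceiling or make detail retrieval immune to stimulation. With 120 pictures, the same orienting questions and similar lures, a modest overall gain is likelier.

As the blocks pass, my memories fade and some stimulation effect may linger. Counterbalancing spreads the fading across sites, and washout should leave little carryover, which would mainly shrink the difference.

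When a lookalike appears after prefrontal stimulation, I recognize the kind of object but miss the distinguishing detail, so I more often call it old. Identity alone still lets me reject a novel object.

I therefore expect lower studied-versus-lookalike discrimination after prefrontal stimulation than after control stimulation, mainly through more false alarms, with angular gyrus near control unless it has its own effect. Studied-versus-novel discrimination should be higher and roughly equal across sites, and pooling should preserve this pattern.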